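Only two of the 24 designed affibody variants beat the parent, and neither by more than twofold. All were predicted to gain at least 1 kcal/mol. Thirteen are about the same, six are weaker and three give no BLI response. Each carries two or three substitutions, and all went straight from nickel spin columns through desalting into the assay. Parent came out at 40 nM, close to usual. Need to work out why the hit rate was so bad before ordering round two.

My best bet is that the predictions simply weren't accurate enough. Scoring errors are around 1 kcal/mol per substitution, and picking the top scores enriches for optimistic errors. Your normal parent Kd argues against a general assay problem.

1. The scoring overestimated the gains. Check whether designs rely on exposed salt bridges, bury polar groups or replace existing hot spots. If so, rescore with a second method and backbone flexibility, and preserve the hot spots.

2. Harmful substitutions masked helpful ones. Look for changes shared among the nine weak or dead variants, then test the substitutions from your two winners and several neutral variants individually.

3. Some variants are misfolded, aggregated or impure. Nickel and desalting won't ensure active monomer, and overestimating analyte concentration makes binding look weaker. Repurify by SEC and remeasure.

Before ordering, take the parent, both winners, the three nonbinders and two neutral variants through a gel, SEC and a CD melt. Check BLI loading too, if the affibodies are immobilized. Clean, folded protein with unchanged affinity points to the designs. Run the winners in triplicate, since twofold can be noise.

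For round two, I'd order mostly singles, filter for helix stability and combine only measured gains. If none improves, switch to a site saturation library with yeast or phage display.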